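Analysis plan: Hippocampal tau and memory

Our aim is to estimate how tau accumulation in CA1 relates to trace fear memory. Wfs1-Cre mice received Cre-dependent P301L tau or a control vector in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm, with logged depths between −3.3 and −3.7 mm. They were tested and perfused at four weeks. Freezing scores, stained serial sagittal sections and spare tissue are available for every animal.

We will separate dorsal from ventral injections before relating tau to memory. A shared driver does not make these mice a single CA1 model. DV −3.3 produces CA1-selective spread, whereas −3.7 produces dentate spread with reduced CA1 labeling. In a pooled regression, mice with substantial dentate tau would pass as lightly affected, distorting the association.

1. A scorer blind to hippocampal staining and behavior will classify each injection from its center and ventral extent. Ambiguous placements will be reported separately.
2. From about 0.9 to 3.2 mm lateral, we will count CA1 and dentate somata reaching twice the signal of negative neurons in the same image, then divide by subfield area.
3. Because evidence for the depth effect is slim, we will check CA1 minus dentate density, expecting positive values dorsally and, less confidently, negative values ventrally.
4. In situ hybridization will assess direct viral expression in CA1, which also expresses Wfs1.
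5. The primary analysis will regress freezing on CA1 density in dorsally injected tau mice. Ventral placements will be analyzed separately, and comparisons with controls will be matched for placement.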